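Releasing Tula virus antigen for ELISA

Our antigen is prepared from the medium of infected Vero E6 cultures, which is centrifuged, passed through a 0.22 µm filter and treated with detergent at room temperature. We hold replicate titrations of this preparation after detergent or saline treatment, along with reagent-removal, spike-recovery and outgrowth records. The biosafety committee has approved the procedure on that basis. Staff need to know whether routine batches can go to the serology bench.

Follow the approved procedure. Tests on free virus mislead when they are used to clear infected cells, which can stay infectious even in unheated 1% SDS. This antigen is filtered medium, so the cell-free validation already represents the material being released.

1. Confirm that the batch was clarified and filtered, and that its titre and serum content are within the validated range, because approval covers those conditions.
2. Check that the saline and spike controls on file grew and that all treated replicates were negative. This shows that the assay could have revealed survivors.
3. Add detergent at the approved concentration, mix thoroughly, and hold for the full time at the specified temperature, so that all the liquid is exposed.
4. Record the validated log reduction as at least log10(control titre / detection limit), using the direct titrations. A negative result cannot demonstrate more than the assay's range.
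5. Disinfect the outside of the sealed tubes, log the batch and transfer it. No additional test on infected monolayers is needed for this product.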